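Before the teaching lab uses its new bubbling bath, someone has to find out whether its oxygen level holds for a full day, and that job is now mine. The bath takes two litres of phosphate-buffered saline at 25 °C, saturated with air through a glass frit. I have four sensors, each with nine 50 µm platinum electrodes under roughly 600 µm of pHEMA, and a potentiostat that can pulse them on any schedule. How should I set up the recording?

My instinct is to read every 2 minutes and watch for a sag from depletion. But on that schedule, in air-saturated buffer, these sensors drift upward, gaining something like two thirds in a day. A perfectly steady bath would seem to be accumulating oxygen.

So the interval is my main decision, and it should be the longest that answers the question. I only need a slow trend. Hourly readings give me that with about twenty times less drift, and sensors that take over half an hour to respond fully would blur quick events anyway.

I need at least a day beforehand to soak them in saline. One reading will mean holding −0.5 V against Ag/AgCl for 20 seconds and averaging seconds 15 to 20. When plotting, I must remember that reduction current is negative, so a line sloping down means a growing signal. Measurements in a separate beaker of air-saturated saline, before and after, will show each sensor's net change.

I'll start soaking today and book the potentiostat for 24 hours, with 3,600 seconds between readings.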